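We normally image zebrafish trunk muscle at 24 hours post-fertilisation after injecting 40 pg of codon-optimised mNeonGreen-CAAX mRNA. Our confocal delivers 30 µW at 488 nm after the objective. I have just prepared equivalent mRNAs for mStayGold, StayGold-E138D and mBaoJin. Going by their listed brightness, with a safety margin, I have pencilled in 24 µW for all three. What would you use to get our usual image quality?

Your listed brightness values describe purified protein, and in these embryos even your safety margin can leave you twofold short or worse. Keep 30 µW for mStayGold, which only equals mNeonGreen. Use 60 µW for E138D, which is about half as bright. mBaoJin also needs an increase. What you gain is slower bleaching, even with E138D at doubled power.

These estimates come from one microscope, so verify them by co-injecting mScarlet3-CAAX mRNA. At identical settings, calculate B as each candidate's background-subtracted green/red ratio relative to mNeonGreen's. Below saturation, use 30 µW divided by B.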